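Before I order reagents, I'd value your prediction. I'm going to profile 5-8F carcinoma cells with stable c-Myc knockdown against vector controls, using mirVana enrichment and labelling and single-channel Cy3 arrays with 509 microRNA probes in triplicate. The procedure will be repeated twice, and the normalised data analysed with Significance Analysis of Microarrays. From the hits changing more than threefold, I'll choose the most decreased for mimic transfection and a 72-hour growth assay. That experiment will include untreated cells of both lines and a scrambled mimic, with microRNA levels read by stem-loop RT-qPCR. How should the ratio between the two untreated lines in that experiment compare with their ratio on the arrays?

On a single-channel array, each sample gets the same dye and each microRNA is compared with itself on the same probe. Sequence-dependent differences in labelling and hybridisation therefore largely cancel in the ratio. Triplicate spots reduce spot noise, and repeating the procedure reduces variation between preparations.

You are picking the extreme of 509 measurements, so I do wonder whether chance could supply your winner. If the error on an averaged log2 ratio were roughly 0.3, the largest chance decrease would be about three standard deviations, or just under twofold. A threefold change would be over five, and your candidate will be the strongest decrease beyond that cutoff, having also passed SAM's test of consistency. For a probe clearly above background in the controls, noise is an unlikely explanation. Besides, c-Myc directly drives several microRNAs, so large real decreases are expected.

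Picking the winner may exaggerate its size a little, while array background and cross-hybridisation tend to compress ratios that stem-loop qPCR resolves more fully. I wouldn't expect identical numbers, but the untreated cells are the same stable lines, and their difference should persist over 72 hours.

My prediction is that the ratios will agree in direction and broadly in size. Untreated knockdown cells should have several-fold less of that microRNA than untreated vector controls, probably around a third of the control level or lower.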